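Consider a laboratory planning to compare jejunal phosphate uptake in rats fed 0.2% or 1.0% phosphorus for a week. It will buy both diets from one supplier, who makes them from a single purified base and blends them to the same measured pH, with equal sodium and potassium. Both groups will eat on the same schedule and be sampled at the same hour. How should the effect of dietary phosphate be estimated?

The usual approach is to compare the two groups directly, and it falls short when the extra phosphate comes solely from NaH2PO4 or KH2PO4. Those salts acidify the food in a way that sodium chloride does not, leaving two changes to share the credit for any effect. Such food can even increase intestinal phosphate uptake in rats, conceivably on account of the acid. Jejunal vesicles show no increase when the diets are all at pH 7.2. A laboratory using dihydrogen salts alone would therefore need a further group, fed a pH-matched blend of K2HPO4 and NaH2PO4.

Here, however, the purchased diets already share a pH. They also share their base and their sodium and potassium contents, and the feeding schedule is common to both. An additional matched diet would duplicate the one on order.

Since the response is not the same in every laboratory, its direction and size should be checked in these animals, which the planned experiment does. Subtract mean uptake at 0.2% from mean uptake at 1.0%, calculate a confidence interval with the rat as the unit, and report the difference as the effect of dietary phosphate.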